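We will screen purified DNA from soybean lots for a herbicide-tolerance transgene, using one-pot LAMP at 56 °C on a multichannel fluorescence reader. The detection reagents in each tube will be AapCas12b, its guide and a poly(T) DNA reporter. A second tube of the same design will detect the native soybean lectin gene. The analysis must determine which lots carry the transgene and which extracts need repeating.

Each tube will be called by comparing its DNA-reporter fluorescence with matching negative and positive controls from the same run. We will fix the threshold and reading time beforehand, using no-target reactions and reference soybean DNA.

False signals between channels become a concern when AapCas12b shares a tube with an RNA reporter, because the activated enzyme cuts many such reporters and can mimic a Cas13a result. Laboratories differ in whether they encounter this, so those assays need each target tested alone in the complete mixture. Our tubes hold one detection enzyme and one DNA reporter. There is no RNA channel to light falsely, and cutting poly(T) is exactly the signal we intend to measure. We therefore need no change of enzyme or reporter.

A lot will be positive when both tubes cross the threshold, and reported as having no detectable transgene when only the lectin tube does. Lectin-negative extracts and runs with failed controls will be repeated. We will proceed with the standard design and these ordinary calling rules.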